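Dear student,

Read hastily, a mycobacterial blot can make real surface protein look like background. A mutation in the protein's secretion motif stops its release into the medium, so the mutant is taken as a blank. Yet detergent can still extract the protein from it, for reasons that remain unresolved.

Deuterium imaging has a similar trap. Finding equal radio noise with the room lights on and off seems to clear the lighting of blame. But dark lamps can still interfere, probably because their power supplies stay live. The mechanisms differ, but each time an untested "off" is accepted as nothing at all.

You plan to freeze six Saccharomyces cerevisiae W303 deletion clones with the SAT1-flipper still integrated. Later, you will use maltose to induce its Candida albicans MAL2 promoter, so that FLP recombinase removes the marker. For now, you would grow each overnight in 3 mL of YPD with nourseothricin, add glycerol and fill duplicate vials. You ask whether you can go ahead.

You too are relying on an off state, and whatever continues in that state will act all night. Your equivalent of the mutated motif or the wall switch is the glucose in YPD. It does not reliably silence this promoter in S. cerevisiae, and stray FLP probably keeps turning resistant cells into sensitive ones. You could end up with scanty stocks and doubts about perfectly good clones.

Unlike the imager, you have no breaker to throw, because you need FLP later. Fortunately, although these strains grow poorly in nourseothricin broth, they do grow on selective agar. Please streak them on YPD plates with 10 or 75 µg/mL nourseothricin, checking that the parent fails at your chosen dose. Patch a colony of each on the same medium, give it a day or two at 30 °C, and scrape it straight into 15% glycerol for −80 °C. Revive the stocks on selective plates too.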